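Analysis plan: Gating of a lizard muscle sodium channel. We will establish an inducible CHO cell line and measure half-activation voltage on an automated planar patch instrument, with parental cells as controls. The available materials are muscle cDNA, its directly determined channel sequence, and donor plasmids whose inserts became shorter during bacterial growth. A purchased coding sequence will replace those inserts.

Recordings will be analyzed only for lines made from verified donor DNA. Because routine codon optimization can leave sodium channel genes unstable in E. coli, we will resynthesize the gene for maximum nucleotide divergence. Each codon will become its most dissimilar synonym, new repeats will be removed, and the protein will be preserved. Supplier optimization will be disabled. This strategy has succeeded with poison frog NaV1.4, but its generality is unknown. We will therefore require a correct digest and complete plasmid sequence after regrowth before making the line.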